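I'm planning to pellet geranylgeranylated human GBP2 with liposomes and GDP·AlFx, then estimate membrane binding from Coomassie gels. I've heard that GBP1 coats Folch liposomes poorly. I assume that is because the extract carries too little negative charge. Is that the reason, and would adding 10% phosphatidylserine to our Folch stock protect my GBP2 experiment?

A simple lack of charge isn't the reason, since neither 10% phosphatidylserine nor 10% PI(4,5)P2 rescues binding. With GDP·AlFx, farnesylated human GBP1 coats brain polar lipid (BPL), while beside Folch fraction I it mostly builds free polymers, which also pellet. Membrane fluidity, elasticity or extract quality might explain this. Results differ between labs, and the preference isn't established for GBP2, so compare the lipids yourself.

Skip the phosphatidylserine. Set up 10 µM GBP2 in magnesium-containing buffer with Folch, with BPL and with no lipid, using 100 nm liposomes at 0.5 mg/ml. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. After 10–15 minutes at room temperature, dilute tenfold for negative-stain electron microscopy. Look for a fringe following the vesicle edge, which for GBP1 is about 30 nm thick.

If Folch is coated, keep it, and if only BPL is, switch. If neither is, try fresh lipids when the lipid-free grid shows polymers, and check prenylation and activation when it shows none.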